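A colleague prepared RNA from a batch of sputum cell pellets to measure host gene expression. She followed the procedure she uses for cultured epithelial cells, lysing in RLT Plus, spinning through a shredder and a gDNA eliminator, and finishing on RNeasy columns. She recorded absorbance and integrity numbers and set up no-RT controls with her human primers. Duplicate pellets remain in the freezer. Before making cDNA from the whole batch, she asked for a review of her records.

The shredder was the only mechanical treatment, although these pellets came from sputum and therefore contain bacteria. Shredders reduce viscosity and are not designed to rupture bacterial walls. Cells that stay intact probably explain why bacterial DNA can get past an eliminator column. Her records would not expose it, since human primers ignore it and absorbance reports it as RNA.

She should first test her polymerase with universal bacterial primers and no template, because some enzymes are contaminated. She can then amplify her RNA with those primers, omitting reverse transcription.

If bands appear, DNase is an unattractive repair. As many as six rounds may be needed, with damage to the RNA and later Ct values. The duplicates should be extracted as follows.

1. Work with aliquots of about one million cells, unless a higher load has been validated.
2. Add 350–600 µL of RLT Plus, allowing for some to be held back by the beads.
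3. **Replace the shredder with 5 minutes of vortexing with mixed 0.5 and 1.0 mm ceramic beads.** This is the decisive correction, as it frees bacterial DNA while the column can still remove it. Coarse 3 mm glass beads leave some behind.
4. Clear the lysate at 12,000 × g for 1 minute.
5. Put the supernatant through the gDNA eliminator, which remains essential, and purify the flow-through without DNase. The total RNA variant, which retains fragments under 200 nucleotides, is worth considering for degraded samples.

This approach has been examined only on a small scale in stable COPD. She should confirm on paired portions that adding beads abolishes the bacterial band, particularly if any sputum is heavily infected.

Her integrity numbers will remain confounded by bacterial RNA. A better measure is ΔCt = Ct(long) − Ct(short), using approximately 400 and 75 bp regions of one human housekeeping transcript. When both amplify with similar efficiency, higher values indicate poorer RNA.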